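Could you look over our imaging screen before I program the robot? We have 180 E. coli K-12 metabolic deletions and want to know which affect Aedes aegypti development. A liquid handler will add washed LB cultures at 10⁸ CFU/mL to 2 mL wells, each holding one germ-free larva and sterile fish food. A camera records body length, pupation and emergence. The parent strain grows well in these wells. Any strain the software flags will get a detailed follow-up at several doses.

Change the dispensing step so that all 180 strains start near 10³ CFU/mL. Larvae digest bacteria, and 10⁸ CFU/mL of LB-grown cells probably supplies nutrients that a mutant cannot make on fish food. A substantial defect can disappear entirely, so that strain would never reach your follow-up.

1. Pilot the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside germ-free wells. Adopt the lowest dose that reliably produces adults. The evidence for starting low is narrow, and no optimum is established.
2. Calculate the addition as target density × final volume ÷ stock density. For 10³ CFU/mL in 2 mL, dispense 20 µL of washed cells diluted to 10⁵ CFU/mL. Plate what the robot delivers, and keep rations identical.
3. Set aside wells for CFU counts in water over time and in washed larvae, including fourth instars. Your camera cannot distinguish scarce bacteria from unhelpful ones.
4. Rerun flagged strains at 10⁸ CFU/mL to look for rescue.

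Poor development with normal counts suggests a metabolic contribution, which you should confirm by complementation. If counts are low, try intermediate doses before interpreting the result.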